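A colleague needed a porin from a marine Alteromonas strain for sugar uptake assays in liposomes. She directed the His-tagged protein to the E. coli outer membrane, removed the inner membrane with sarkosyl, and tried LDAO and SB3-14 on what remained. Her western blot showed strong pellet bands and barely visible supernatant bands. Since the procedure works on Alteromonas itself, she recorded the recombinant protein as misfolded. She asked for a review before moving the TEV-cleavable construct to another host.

Calling this protein misfolded could mean abandoning a good expression system because of something that happened during sample preparation. Sarkosyl can leave a porin made in E. coli resistant to the very detergent that releases it from untreated membranes. Success in Alteromonas does not rule that out. Both of her extractions followed the same wash, so their agreement says little, and a third detergent might fail too.

She should first return to total membranes and extract small aliquots with and without the wash, trying 1% SB3-14 and 5% Elugent. Every pellet and supernatant, the sarkosyl fraction included, belongs on the blot at equivalent loading. She should also run a small TEV digest in each detergent, because SB3-14 may extract well yet stop the protease.

How often porins behave this way is unknown, and many tolerate sarkosyl, so her blot should decide. If it favours untreated membranes, she can start as follows.

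Homogenise them in 5% (v/v) Elugent, 20 mM Tris-HCl pH 8.0 and 150 mM NaCl, adding EDTA-free protease inhibitors. After rotating overnight at 4 °C, clear the extract for an hour at 100,000 × g. Dilute the supernatant to 1.25% Elugent and circulate it through nickel resin for another night in the cold. Wash in 0.25% Elugent with 30 mM imidazole, and raise the imidazole to 250 mM for elution.

Add His-tagged TEV and dialyse to 10 mM imidazole overnight at room temperature. Reapply to nickel and keep the unbound protein. Finish with gel filtration into a defined detergent suited to liposome reconstitution, since Elugent is a mixture. These columns take over the job of clearing inner membrane proteins.

She can then judge folding from the purified porin's oligomeric state and its gel mobility with and without boiling. A change of host can wait for those checks.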